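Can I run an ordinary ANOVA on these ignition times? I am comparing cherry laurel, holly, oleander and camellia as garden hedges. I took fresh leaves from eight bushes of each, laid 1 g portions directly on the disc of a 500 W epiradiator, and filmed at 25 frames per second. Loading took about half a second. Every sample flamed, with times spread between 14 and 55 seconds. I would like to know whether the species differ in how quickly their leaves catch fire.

Yes, go ahead, with the bush as your unit of replication.

Laying leaves on the disc causes trouble when they are as fine as grass blades. Those can flame the moment they land, so every species scores about zero, and the heating has to be reduced by holding them on a mesh above the disc. Your quickest sample took 14 seconds, which is 350 frames and nearly thirty times your loading time. You have real delays to compare and no reason to change the apparatus.

Take one value per bush, averaging any repeat runs, and fit a one-way ANOVA with species as the factor. Inspect the residuals, and use log times if the spread grows with the mean. Follow with Tukey comparisons if you care about particular pairs, since an overall difference does not establish a complete ranking.

Report the result as applying to fresh leaves in contact with the disc. Water content on the collection day may explain much of any difference, and a leaf test cannot tell you how an entire hedge will burn.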